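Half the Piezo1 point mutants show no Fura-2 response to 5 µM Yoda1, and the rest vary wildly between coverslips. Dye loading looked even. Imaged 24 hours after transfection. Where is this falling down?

My first suspect is variable transfection and low expression at 24 hours, which even dye loading says nothing about. I'd check in this order:

1. Expression may be patchy. Piezo1 plasmids are large and transfect poorly, so use a linked fluorescent marker, analyse only positive cells, and wait 48 hours. Sequence the whole plasmid for nonresponders, since these constructs can rearrange.

2. Yoda1 delivery may vary because it precipitates readily. Dilute it from DMSO just before each coverslip, keep DMSO constant, and add it gently, since flow itself activates Piezo1.

3. Some mutants may be less sensitive to Yoda1. Try 1 to 20 µM, beyond which solubility limits you.

4. Some may not reach the surface or gate. Check surface biotinylation or an extracellular tag, then pressure clamp or poking, because losing the Yoda1 response needn't mean losing mechanosensitivity.

The quickest discriminator is several wildtype and empty-vector coverslips spread through one session, each finished with ionomycin. If marker-positive wildtype cells still vary wildly, fix delivery. If they are consistent and the same mutants stay silent over three transfections, the phenotype is probably real. Use Piezo1-knockout cells if you can, since endogenous channels in HEK293 cells can muddy weak responses.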